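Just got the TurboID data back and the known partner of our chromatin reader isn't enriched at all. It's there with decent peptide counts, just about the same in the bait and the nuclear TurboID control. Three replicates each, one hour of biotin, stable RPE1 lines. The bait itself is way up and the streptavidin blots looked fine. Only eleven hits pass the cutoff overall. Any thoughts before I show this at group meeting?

My best bet is that the control labels your partner as efficiently as the bait does. Free nuclear TurboID is often much more abundant than a fusion, and an hour is long enough for it to label much of the nucleus. That would also explain the short hit list, and it doesn't argue against the interaction. Strong bait enrichment is only modest reassurance, because the fusion labels itself.

Before the meeting, compare ligase levels using a shared tag blot or peptides from TurboID itself, since streptavidin blots can look fine despite a mismatch. Check the normalization and replicate clustering, and use intensities rather than peptide counts. Then rank everything by fold change and mark the other known complex members. If they sit together just below the cutoff, or your eleven hits make biological sense, the experiment probably worked with limited contrast.

If the whole complex is flat despite matched expression, suspect the fusion. The ligase may be too far from the partner or interfere with binding, or excess bait may be sitting off chromatin. Check localization and do a co-IP from the stable line. If the partner comes down, the fusion still binds, and moving TurboID to the other end or lengthening the linker may help it reach. The partner could also simply be sticking to the beads, which a parental line without ligase would reveal, and harsher washes with 2% SDS and 2 M urea should reduce.

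For the next run, match control expression to the bait by sorting or doxycycline titration, and label for 10 to 15 minutes with 50 µM biotin. Pilot 10, 30 and 60 minutes and blot the pull-downs for the partner before paying for more mass spectrometry. A reader pocket mutant is a useful extra control for neighbors that depend on the histone mark.

At group meeting, show the volcano plot with the partner's individual replicate intensities beside it, and describe it as detected but not enriched over nuclear TurboID.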